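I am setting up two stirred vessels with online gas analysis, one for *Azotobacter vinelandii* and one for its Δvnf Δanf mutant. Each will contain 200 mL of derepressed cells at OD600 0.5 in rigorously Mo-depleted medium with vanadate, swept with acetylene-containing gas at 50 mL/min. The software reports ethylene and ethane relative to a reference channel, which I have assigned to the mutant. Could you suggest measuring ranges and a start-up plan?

First, give the reference channel a cell-free vessel. Your mutant may release as much of both gases as the parent, so using it as the reference could cancel the whole signal. Without Mo it accumulates NifDK, which plausibly runs on the vanadium cofactor that the cells can still make.

Next, give both culture channels the same range. At steady state, outlet ppm ≈ 25 × rate × OD600 × culture mL / gas flow in mL/min. Assuming 1.8 nmol/min/mL at OD600 1, that comes to 90 ppm ethylene. Ethane at 0.6% would be about 0.5 ppm. Calibrate to around 200 ppm ethylene and verify that you can detect 0.25 ppm ethane.

Then make a short trial run and adjust. These expectations have a slim basis, and aeration in your vessels may shift the rates.

Finally, sample both vessels for deletion PCR, immunoblots of NifDK, VnfK and VnfG, and ICP-MS. Aim for cellular Mo below 0.7 pmol per mL at OD600 1, which would explain under a tenth of the expected rate. The ethane trace alone cannot tell you which protein is working.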